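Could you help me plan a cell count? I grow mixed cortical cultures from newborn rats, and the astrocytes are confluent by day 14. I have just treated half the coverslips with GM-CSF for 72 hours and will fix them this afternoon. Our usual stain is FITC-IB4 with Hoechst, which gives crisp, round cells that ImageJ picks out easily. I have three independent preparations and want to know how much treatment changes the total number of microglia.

Base your totals on Iba1, and keep IB4 for the round subset. In cultures like yours, IB4 can label round, activated microglia brightly while ramified cells blend into the astrocyte layer. Lowering the threshold just admits background. Untreated wells are likely to lose the most cells from the count, so a treatment that makes microglia round up could appear to multiply them.

1. Fix for 25 minutes in 4% paraformaldehyde. Permeabilize with 0.1% Triton X-100, then block in 2% donkey serum for two hours.
2. Leave all coverslips in rabbit anti-Iba1 overnight at 4°C. Start at 1:800, adjusting on untreated spares until fine processes show clearly.
3. Apply a Cy3 anti-rabbit secondary for one hour. Add FITC-IB4 in buffer containing calcium, and counterstain with Hoechst. Stain sister cultures together.
4. Photograph at least ten random fields per culture at constant settings, without consulting the green channel to choose them.
5. Count every nucleus inside an Iba1-positive body, regardless of shape or lectin signal. Divide by the imaged area to get total density.
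6. Count the round, IB4-bright, Iba1-positive cells separately, judging brightness against nearby astrocytes. Calibrate ImageJ's size and intensity limits on coded, hand-scored images, then lock them.
7. Divide that count by the Iba1 total to get the round fraction. Compare both density and round fraction within each preparation.

The evidence that IB4 misses cells is qualitative, so check how much it matters in your hands. Score untreated fields in green alone, then reveal Iba1 and calculate the share you found, separately for round and ramified cells. A no-lectin control cannot answer this, because it says nothing about microglia that failed to stand out.

If only the round fraction rises, you have evidence of a changed state without a gain in number. Add MHC II or IL-6 before calling that activation.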